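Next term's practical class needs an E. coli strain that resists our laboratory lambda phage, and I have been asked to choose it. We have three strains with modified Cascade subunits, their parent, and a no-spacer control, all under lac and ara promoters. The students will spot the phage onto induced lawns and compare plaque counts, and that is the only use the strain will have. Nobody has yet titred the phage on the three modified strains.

Mutant Cascades and plaque counts make me stop for a moment. When the question is whether a variant has any interference left, plaques can mislead, since repeated rounds of infection apparently conceal a feeble defence. For that question I would transform pre-induced cells with target, escape-mutant and empty plasmids.

Here, though, the strain's whole job is to stop plaques on a lawn. A variant that hinders plasmids slightly but lets lambda through would be as useless to the class as one with no activity. Phage protection is the property I need, so ordinary spot titration is the right measurement.

I will grow all five strains with the antibiotics that maintain their plasmids, inducing with 1 mM each of IPTG and arabinose. I will use the class medium and temperature, keep the inducers in the plates, and pour soft-agar lawns from cultures of similar density.

Next I will make one tenfold dilution series of the phage and spot 10 microlitres of each dilution onto every lawn. Once the spots have dried, the plates will incubate overnight. I will count where plaques are separate, because clearing in a concentrated spot does not give a reliable titre.

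The titre is the plaque count divided by the product of the volume in millilitres and the dilution, written as a fraction. Efficiency of plaquing is the titre on the test strain divided by the titre on the no-spacer strain. If no plaques appear, I will record the detection limit. The parent should show strong protection, and I will run three independent cultures of each strain.

I will choose a strain with a healthy lawn and consistently low plaquing, obvious enough for beginners to see. Any that match the control will be recorded as giving no detectable lambda protection under class conditions. No plasmid experiment is needed to make this choice.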